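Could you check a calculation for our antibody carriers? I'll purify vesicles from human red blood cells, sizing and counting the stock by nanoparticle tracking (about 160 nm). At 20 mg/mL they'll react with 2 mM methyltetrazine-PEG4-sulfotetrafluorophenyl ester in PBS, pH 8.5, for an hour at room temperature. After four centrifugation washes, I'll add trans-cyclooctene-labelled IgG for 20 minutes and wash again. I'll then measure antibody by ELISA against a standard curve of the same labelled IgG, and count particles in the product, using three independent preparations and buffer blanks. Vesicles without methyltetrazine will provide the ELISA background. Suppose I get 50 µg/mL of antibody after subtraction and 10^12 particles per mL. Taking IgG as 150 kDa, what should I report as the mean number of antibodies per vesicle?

Your 50 µg/mL divided by 150,000 g/mol is 3.3 × 10^-10 mol/mL, or 2.0 × 10^14 antibodies per mL. Dividing by 10^12 particles gives 200. That is physically comfortable: a 160 nm sphere has about 80,000 nm² of surface, leaving 400 nm² per IgG.

Particle tracking is calibrated on separate, well-scattering beads, and it assumes that each spot is one object. Red cell vesicles of this size are reasonably easy to detect, but an IgG carrying several trans-cyclooctenes could bridge two of them, lowering the count and inflating your ratio. To double the answer, the average particle would have to contain two vesicles. That seems unlikely with antibody in excess, a short coupling and negatively charged surfaces that repel each other. The ester has only one amine-reactive end, so it cannot crosslink by itself, and an hour at pH 8.5 is mild for these membranes. Because you count the final product, losses during washing do not bias the ratio, and the same recording will show any substantial shift from 160 nm.

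ELISA was developed for soluble proteins, and it assumes that sample and standard are equally accessible. Your matched standard accounts for the labelling, and the vesicles without methyltetrazine account for adsorbed IgG and any haemoglobin peroxidase signal. Tethering could still cause some under-reading through slower capture or masking. However, the antibodies are on the outside and are not tightly packed, so I would expect this to limit absolute accuracy without changing the scale of the result. Running one aliquot and its standards in mild detergent would show the size of that effect.

I would report a mean of about 200 antibodies per vesicle, estimated by ELISA and particle tracking. Calculate the ratio separately for each preparation, and give the spread alongside the final size distribution.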